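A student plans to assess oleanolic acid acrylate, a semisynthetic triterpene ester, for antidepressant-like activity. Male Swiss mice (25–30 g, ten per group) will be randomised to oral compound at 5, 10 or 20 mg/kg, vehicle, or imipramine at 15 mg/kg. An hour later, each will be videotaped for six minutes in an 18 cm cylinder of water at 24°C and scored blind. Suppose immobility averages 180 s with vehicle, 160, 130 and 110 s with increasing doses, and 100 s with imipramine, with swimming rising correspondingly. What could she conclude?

Let's put the numbers on the board. Relative to vehicle, immobility falls by about 11%, 28% and 39% with increasing dose, and by 44% with imipramine. We have an orderly dose response and a working positive control.

The forced swim test was built around drugs such as tricyclics, which reduce immobility at doses that do not generally increase activity. Stimulants can give the same readout, so could our compound simply make mice move more? The extra swimming cannot settle that, since time not spent floating has to go somewhere. To explain the top dose, stimulation would have to add 70 seconds of activity in a six-minute test, which is a substantial motor effect. Nothing about an oleanolic acid ester particularly suggests that, as it lacks the structural features of amphetamine-like or caffeine-like stimulants. It remains possible for a new derivative, but it is not the likeliest reading. An open-field test at the same doses and interval would check it.

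The schedule also assumes that an oral dose acts within an hour. This is a greasy, poorly soluble molecule, and its ester might be cleaved. However, poor absorption would tend to hide an effect, and it would not create a graded one against a matched vehicle. Cleavage would change which molecule is responsible without changing the finding that dosing works.

Assuming the differences hold statistically, she can conclude that acute oral oleanolic acid acrylate has dose-dependent antidepressant-like activity in the forced swim test in male Swiss mice, with 20 mg/kg approaching the effect of 15 mg/kg imipramine. She should state that locomotor activity has not yet been measured. The result is a sound positive screen, although it does not establish a mechanism, equivalence to imipramine, or efficacy in depression.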